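A microbiologist whose genome search finds several virulence genes naturally assumes it would find the rest. Yet in *Yersinia enterocolitica* it can miss the gene *ail* in every carrier, probably because the stored reference is too dissimilar. Finding some targets doesn't prove that you can find them all.

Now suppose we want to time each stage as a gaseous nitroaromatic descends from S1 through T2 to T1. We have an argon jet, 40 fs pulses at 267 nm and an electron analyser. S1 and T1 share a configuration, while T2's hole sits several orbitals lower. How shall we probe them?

Again the targets differ, and a detector chosen for the familiar ones may return nothing for the odd one. Think of probe energy as the search cutoff. Ionization tends to leave the hole where it was, so T2 probably needs a higher cation state. Fall short, and you'll announce that T2 empties instantly, even if it lasts picoseconds.

A step can be missing because you cannot see it, however slow it is. So calculate every state's gap to its matching cation, particularly for triplets with no low singlet partner. Choose a probe comfortably above the largest gap, in the extreme ultraviolet if necessary. And beforehand, run transient absorption in an alkane with the same pump, sampling the first several picoseconds closely.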